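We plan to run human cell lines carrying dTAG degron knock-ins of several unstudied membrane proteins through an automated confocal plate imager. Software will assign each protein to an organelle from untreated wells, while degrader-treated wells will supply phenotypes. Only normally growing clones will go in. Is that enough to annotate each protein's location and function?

Add a small-epitope knock-in for each protein. Image it beside untreated degron cells at matched stages, including destination markers and long exposures.

Healthy clones can display a misplaced fusion. This is known for one putative Toxoplasma transporter with an auxin degron, at an end that tolerates small tags. Why it happens, how often, and whether dTAG does it remain unsettled, hence the comparison.

Wherever a pair disagrees, annotate location provisionally from the small tag. Use the degron phenotype once degron-free rescue and an independent knockdown support it.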